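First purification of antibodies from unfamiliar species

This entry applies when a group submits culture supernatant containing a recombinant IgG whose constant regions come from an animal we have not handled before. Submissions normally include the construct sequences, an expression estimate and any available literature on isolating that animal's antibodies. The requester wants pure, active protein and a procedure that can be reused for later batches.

1. Establish the subclass, and check whether the literature concerns that subclass or whole serum. Serum preferences can wrongly exclude a usable resin. Flying fox serum favours protein G, yet recombinant black flying fox IgG1 also purifies on A.
2. Compare an untested Fc with human IgG1 at the CH2–CH3 residues contacting proteins A and G. Broad conservation warrants a trial but does not prove binding.
3. Where its footprint is conserved, try A first, because G generally needs stronger acid. Start with a 25 mM Tris, 25 mM NaCl, pH 7.4 wash and 100 mM sodium acetate, 150 mM NaCl, pH 3.0 elution. Neutralise promptly to limit acid exposure, then exchange into PBS.
4. Assess heavy chain in load, flow-through and eluate, since free light chain misleads. Change to G if substantial intact IgG goes uncaptured below capacity.
5. Verify assembly by size exclusion against human IgG1, and look for reduced bands near 50 and 25 kDa.
6. Test antigen binding with a secondary validated on the construct, because poor detection can resemble damage.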